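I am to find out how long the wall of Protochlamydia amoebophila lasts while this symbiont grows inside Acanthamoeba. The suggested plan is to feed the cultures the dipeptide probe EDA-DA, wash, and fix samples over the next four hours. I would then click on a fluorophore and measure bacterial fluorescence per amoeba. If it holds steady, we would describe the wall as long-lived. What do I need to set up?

These bacteria sit inside another cell, and rinsing the culture may leave them with label they can still use. That happens in replicating Chlamydia trachomatis L2 in cycloheximide-treated mouse fibroblasts. Its EDA-DA ring signal disappears within an hour of inhibiting MreB, a protein needed for peptidoglycan synthesis, and comes back after drug removal with no added probe, even in excess unlabeled D-Ala-D-Ala. Steady fluorescence there can mean either persistence or replacement. I don't know whether my symbiont behaves alike, so I need to check.

First, I'll give probe together with an MreB inhibitor and confirm that labeling stops promptly. The C. trachomatis doses, 125 µM MP265 or 75 µM A22, are my starting points. Without a verified block, I can claim only net retention.

Second, I'll pulse with 4 mM EDA-DA for 2 hours, wash, and fix a baseline sample. Parallel wells get a 1-hour chase with or without inhibitor. I'll sum the bacterial signal in each amoeba, because growth by itself lowers mean intensity.

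Third, I'll wash extra inhibited wells and fix them after 30 and 60 minutes with neither drug nor probe. A rise would reveal stored or recycled label, though it wouldn't prove fast turnover. No rise would settle nothing alone, since label might have escaped or synthesis might still be stalled. Another washed well will therefore get fresh probe to confirm restart.

If the verified blocked chase matches the ordinary one, the simple plan is adequate for the period compared. I can't stretch a one-hour match to four hours. If signal rebounds, or the chases differ even without a rebound, I'll read the ordinary time course as net retention. The drug might itself provoke breakdown, so any extra decline it causes goes into my report as loss under MreB inhibition.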